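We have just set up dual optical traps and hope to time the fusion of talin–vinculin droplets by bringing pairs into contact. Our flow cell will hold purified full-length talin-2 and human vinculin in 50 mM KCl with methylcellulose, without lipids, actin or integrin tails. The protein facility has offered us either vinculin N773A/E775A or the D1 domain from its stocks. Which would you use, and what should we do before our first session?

Ask the facility for a new full-length vinculin that combines K944Q, R945Q and K1061Q with N773A/E775A. Closed talin-2 condenses here only when both of vinculin's head–tail contacts are disrupted. The stock double mutant retains one, and D1 probably cannot tie talin dimers together, so either would leave you essentially nothing to trap. Once you have the fivefold mutant, premix it with talin-2, dilute into your buffer, and check for droplets on a slide after an hour. Repeat that check if you reduce the crowder or raise the salt, where the behaviour is less certain.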